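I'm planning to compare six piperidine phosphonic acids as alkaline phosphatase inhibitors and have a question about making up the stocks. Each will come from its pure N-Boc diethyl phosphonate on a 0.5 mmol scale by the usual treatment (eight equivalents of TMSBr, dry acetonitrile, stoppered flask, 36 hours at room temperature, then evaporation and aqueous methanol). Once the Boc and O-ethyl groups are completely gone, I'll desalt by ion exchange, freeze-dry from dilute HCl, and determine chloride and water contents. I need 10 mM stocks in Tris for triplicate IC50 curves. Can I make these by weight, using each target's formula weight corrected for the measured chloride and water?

Weighing works if each solid consists of the target, HCl and water, so let's follow what else could be there. Variable salt stoichiometry and hygroscopicity are covered by our chloride and water measurements. Bromide should leave during ion exchange, and the silyl byproducts are volatile. Incomplete deprotection is excluded by our endpoint.

Now we ask where the ethyl groups went. TMSBr converts each diethyl ester into the silyl ester and two equivalents of ethyl bromide, so we make 1 mmol of an alkylating agent in a stoppered flask. The same treatment removes Boc, exposing the piperidine nitrogen to it for up to 36 hours in acetonitrile, a good solvent for substitution. Protonation by HBr or persistence as a silyl carbamate would protect that nitrogen, but in a dry mixture we cannot assume that protection is complete. Some N-ethylation is therefore plausible, though we cannot predict how much.

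Would we notice? The N-ethyl phosphonic acid has neither Boc nor O-ethyl groups, so it passes our endpoint. It should also follow the target through desalting and form a similar hydrochloride. For a simple piperidine phosphonic acid hydrochloride of about 202 g/mol, an extra 28 means that even 20% contamination shifts total molarity by only about 3%, so the chloride result would look unremarkable. Yet a fifth of our inhibitor would be a different compound with its own potency. Since crowding around nitrogen probably differs among the six, the contamination could differ too and distort the ranking, with triplicates faithfully repeating the error.

We therefore have a real risk of weighing mixtures, and should not rely on the corrected formula weights alone. We first check each final solid by proton NMR and mass spectrometry for N-ethyl signals and the +28 species. Clean samples can be made up by weight as planned, while affected ones need purifying or remaking first.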